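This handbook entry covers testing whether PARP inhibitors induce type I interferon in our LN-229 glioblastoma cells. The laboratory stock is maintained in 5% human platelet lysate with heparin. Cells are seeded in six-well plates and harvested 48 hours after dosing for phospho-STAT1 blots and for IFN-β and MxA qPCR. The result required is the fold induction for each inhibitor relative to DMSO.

Simply matching DMSO in the maintenance medium can mislead, because platelet lysate may already activate interferon signalling, even at 2.5%.

1. Adapt cells to heparin-free 10% fetal bovine serum (FBS), trying two or three passages, so that activation can fade.
2. Compare untreated FBS, FBS plus heparin, and lysate cultures, because published evidence is limited.
3. Normalise all readouts to the FBS vehicle, since separate references conceal baseline shifts.
4. Dose in FBS once its baseline is low and stable and positive controls respond, so that induction is measured from rest.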